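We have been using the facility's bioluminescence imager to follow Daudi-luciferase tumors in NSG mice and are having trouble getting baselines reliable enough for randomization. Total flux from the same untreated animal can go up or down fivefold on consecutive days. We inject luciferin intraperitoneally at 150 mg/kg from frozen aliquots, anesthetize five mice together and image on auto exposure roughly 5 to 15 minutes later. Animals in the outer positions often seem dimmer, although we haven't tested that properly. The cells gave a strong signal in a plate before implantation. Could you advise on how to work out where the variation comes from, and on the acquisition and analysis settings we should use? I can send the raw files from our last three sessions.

The likeliest cause is your 5 to 15 minute window, when signal is often still rising. Missed intraperitoneal injections come next, followed by position.

To establish timing, image three to five mice every two minutes for about 35 minutes after luciferin. Choose a fixed time on the plateau, often 10 to 20 minutes, and keep to it within a minute. Use fully dissolved, single-use aliquots at 15 mg/mL and 10 µL/g. If a mouse is unexpectedly dim, reinject and reimage it, as a large jump suggests a missed injection. If that happens often, switch to subcutaneous dosing and repeat the curve.

To test position, swap center and outer mice during the plateau, then swap back. If dimness follows position, use the central three slots and have the flat-field correction checked.

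Auto exposure is fine when you analyze calibrated flux in photons per second. Use an open filter, f/1, medium binning, a fixed field of view and a 37°C stage, aiming for at least 600 peak counts without saturation. For disseminated disease, sum dorsal and ventral flux from identical whole-body regions. Randomize on two sessions, waiting a few days if signals are near those of a tumor-free mouse given luciferin.

Please do send the files, with any injection times, so we can check counts, saturation and position first.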